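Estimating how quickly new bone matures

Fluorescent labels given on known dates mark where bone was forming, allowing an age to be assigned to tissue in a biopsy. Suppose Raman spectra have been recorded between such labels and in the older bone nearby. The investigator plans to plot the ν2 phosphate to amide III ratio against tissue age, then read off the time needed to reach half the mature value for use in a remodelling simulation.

That time depends heavily on the youngest points, where a directly integrated area is least reliable. Organic matrix produces a shoulder at about 380–410 cm⁻¹, peaking near 393 cm⁻¹. Counted as phosphate, it makes young tissue seem further along and can shorten the estimated time. Used as a baseline point, it takes real mineral signal away.

Before constructing the curve, subtract any residual background using anchors near 370–378 and 495–505 cm⁻¹. Model the mean spectrum over 375–500 cm⁻¹ with five non-negative Gaussians. Keep an organic component within 388–397 cm⁻¹, and start four phosphate components at 420, 430, 450 and 460 cm⁻¹, too narrow to swallow the shoulder. Refit each location with nearly fixed centres and widths. Total the phosphate components alone, taking each as 1.0645 × height × full width at half maximum.

Confirm that no shoulder survives in the residuals, then form the ratios and find the halfway time. These ratios have not been calibrated against mineral content, so compare them with an independent measurement if the simulation needs absolute values.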